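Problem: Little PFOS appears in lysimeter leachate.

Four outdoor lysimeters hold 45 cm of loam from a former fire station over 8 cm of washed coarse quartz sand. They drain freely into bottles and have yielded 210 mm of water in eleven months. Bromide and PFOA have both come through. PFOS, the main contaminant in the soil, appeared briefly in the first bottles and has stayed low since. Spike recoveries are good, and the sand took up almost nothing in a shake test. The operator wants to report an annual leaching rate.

Likely cause: The sand may be storing what the loam releases. Quartz grains sorb little PFOS, but drained sand contains air-water interfaces that retain it strongly. Shake tests, saturated columns and high-volume rinses can all miss this.

Diagnosis and remedy:

1. Estimate the bed's operating water content θ from its retention curve, the flow rate and the outlet condition. Sand that stays nearly saturated, as in a capillary fringe above the outlet, retains much less.
2. Estimate interfacial area per volume as A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. Here ρ is water density, g is gravity and γ is surface tension. Well-drained coarse sand gives around 43 cm⁻¹.
3. Calculate the drainage needed for breakthrough as D = L(θ + KA), where L is bed thickness. Below about 1 mg/L, start with an interfacial partition coefficient K of 0.15 cm, and also try 0.03 and 0.6 cm. PFOA, at about 0.007 cm, passes much sooner.
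4. Compare D with the drainage collected. This is the deciding step. At roughly 65 mm per centimetre, 8 cm of drained sand needs about 520 mm, more than twice your 210 mm. Do not report the bottles as the soil's release.
5. When rebuilding, keep D below about a tenth of expected drainage. Rest the soil on fine stainless mesh over a perforated plate, or use minimal coarse gravel if a bed is essential. Otherwise, model the bed's retention and run longer.
6. Avoid saturated packing, which can let a little PFOS escape early. Your first pulse need not have been the main breakthrough.
7. Compare PFOS and bromide breakthrough through the base assembly at realistic unsaturated flow. This matters because the estimates could be wrong severalfold and the mesh design is untested.
8. At dismantling, extract the sand with its pore water, and include it in the mass balance with soil and leachate.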